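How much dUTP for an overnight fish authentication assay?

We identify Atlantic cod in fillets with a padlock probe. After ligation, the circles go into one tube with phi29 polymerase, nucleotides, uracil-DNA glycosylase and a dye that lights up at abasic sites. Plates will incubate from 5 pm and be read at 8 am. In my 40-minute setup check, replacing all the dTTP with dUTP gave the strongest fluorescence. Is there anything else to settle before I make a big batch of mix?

Hold off on the batch, and start nearer 1% dUTP. Your check ranked the mixes at 40 minutes, but you will read them at 15 hours. Uracil-rich reactions tend to lead for roughly 100 minutes, whereas those below about 2% finish brighter. Crowded dyes probably quench each other and destabilize the duplex in which they shine, although that explanation is unproven.

Prepare mixes in which dUTP/(dUTP + dTTP) is 0, 0.5, 1, 2, 10 and 100%, holding the sum constant, for example at 1 mM. Give each the same amount of ligated cod probe and record fluorescence for all 15 hours. Subtract the dUTP-free trace and choose by the 8 am value. Look for low fractions that keep climbing after the high ones level off. If 0.5% wins, go lower, then replicate the winner and its neighbors.

The evidence for these figures is narrow, so let your own curves tell you the crossing time and the gain. Titrate again if you change the probe, enzyme, dye or nucleotide concentration.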